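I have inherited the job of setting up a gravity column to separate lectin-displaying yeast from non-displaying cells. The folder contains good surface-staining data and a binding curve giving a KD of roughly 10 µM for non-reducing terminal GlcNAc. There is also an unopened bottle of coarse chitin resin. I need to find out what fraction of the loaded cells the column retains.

Packed as supplied, this resin could let nearly everything through. My cells need several chain ends within reach to hold on, and intact chitin may expose very few. I will nick the resin with chitinase for a range of times, wash out the competing sugars, and pick the lightest digestion that retains displaying cells selectively without damaging the beads. Since I am extrapolating from tube assays with one lectin, I will also pack an untreated column and compare retained/loaded for both strains on each. Poor retention on untreated resin alone cannot condemn the construct.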